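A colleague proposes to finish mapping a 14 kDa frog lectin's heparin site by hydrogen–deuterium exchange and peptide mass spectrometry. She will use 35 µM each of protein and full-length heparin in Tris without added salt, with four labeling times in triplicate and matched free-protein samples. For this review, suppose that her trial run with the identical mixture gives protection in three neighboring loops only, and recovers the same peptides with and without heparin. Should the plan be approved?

The point to examine is the heparin dose. When a small protein is mixed with full-length chains at low ionic strength, equal molar amounts can be enough to make every region appear protected and to spoil peptide recovery. In that event, one would start again near five proteins per chain, label for 30 seconds, and compare the result with 2:1, 1:1 and heparin-free samples. Reports from different labs disagree on the effect, so each protein should be judged on its own equimolar data.

Her trial, as supposed, answers the question. Protection stops at three loops, so the rest of the lectin supplies the contrast needed to locate a site. The peptide list is also unchanged by heparin. Both warning signs are missing in the very mixture she intends to use, and a move to protein excess would cost time while possibly weakening a readable footprint.

Her triplicates and matched free samples are appropriate. She should handle both states identically and review the spectra as she normally would. Approve the plan at 35 µM of each component.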